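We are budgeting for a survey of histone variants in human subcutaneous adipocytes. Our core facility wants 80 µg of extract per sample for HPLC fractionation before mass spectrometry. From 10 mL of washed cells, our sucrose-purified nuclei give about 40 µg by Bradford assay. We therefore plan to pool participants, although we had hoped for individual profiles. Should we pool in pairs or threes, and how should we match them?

**Best answer:** You may not have to pool. Your 40 µg probably reflects histone lost while purifying nuclei. Acid extraction of unfractionated adipocytes should give around 100 µg from that volume, which would preserve your individual profiles.

1. Remove the medium, add 0.33 M H₂SO₄ and promptly apply five Dounce strokes. The best volume is unsettled, so begin with 10 mL.
2. Float the oil at 250 × g for 10 minutes and aspirate it.
3. Combine the remaining liquid and solids in a fresh tube, and turn it slowly for 2 hours at 4°C.
4. Ultracentrifuge at 100,000 × g for 60 minutes at 4°C, then precipitate the cleared extract with 25% trichloroacetic acid.

Histones should still be the majority of the product, because adipocytes carry little other acid-soluble protein. Keep the HPLC step, since some globins, fatty acid binding protein and ribosomal proteins will come along.

The gain is not widely replicated and depends on how good your nuclear preparation is. Before finalizing the budget, process one participant's cells both ways and compare protein yield and H3 signal per cell equivalent.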